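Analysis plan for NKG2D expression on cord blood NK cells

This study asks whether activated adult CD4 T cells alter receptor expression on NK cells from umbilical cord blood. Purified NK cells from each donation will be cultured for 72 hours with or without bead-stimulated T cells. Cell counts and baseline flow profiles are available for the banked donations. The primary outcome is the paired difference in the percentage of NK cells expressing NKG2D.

The customary first step would be to remove all CD3-positive and CD4-positive events. We will avoid this because NK cells kept with activated T cells can gain CD3 and low-level CD4 staining. It would compare a selected subset in mixed wells against the whole population in controls.

NK identity will instead be assigned before mixing. Following a purity check, cells will receive 5 µM CFSE for 10–15 minutes at room temperature, be quenched and washed, and be divided between conditions. After harvest with EDTA, the analysis population will be all live CFSE-positive singlets, including CD3-positive and CD4-dim events. NK markers will confirm identity, and pulse width will flag conjugates.

Unlabelled T-only cultures will establish background, and unlabelled NK cultures will test for dye effects. We will verify that labelled cells remain distinguishable at 72 hours.

Evidence for marker acquisition is sparse and may not extend to cord blood. Each donation's report will therefore give the fraction f lost under conventional gating and the resulting error, f × [P(retained) − P(excluded)], where P is percentage NKG2D positivity.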